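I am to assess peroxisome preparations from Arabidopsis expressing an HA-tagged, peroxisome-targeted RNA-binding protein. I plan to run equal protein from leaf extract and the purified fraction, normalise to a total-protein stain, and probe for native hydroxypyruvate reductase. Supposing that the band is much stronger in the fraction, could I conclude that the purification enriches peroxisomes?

Uneven loading would be the first objection, but the stain accounts for it.

I am reading meaning into a protein's abundance in one compartment, which depends on its staying there as well as getting there. That troubles HA-tagged fusions, which can deliver RNA efficiently yet barely appear in peroxisomes, possibly because they are degraded or exported. To be caught that way, I would have to be following a protein that the organelle fails to accumulate.

My antibody, though, detects the plant's own untagged resident enzyme, a standard marker precisely because it accumulates there.

So I will keep the equal loading and compare the normalised bands within the linear range. A much stronger band in the fraction would mean that the purification enriches peroxisomes.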